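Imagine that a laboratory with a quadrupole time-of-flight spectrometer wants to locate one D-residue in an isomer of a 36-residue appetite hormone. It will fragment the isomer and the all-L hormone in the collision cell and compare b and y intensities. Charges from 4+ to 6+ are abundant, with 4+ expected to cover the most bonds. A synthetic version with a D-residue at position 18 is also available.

**Does the best coverage make 4+ the right precursor?**

No. Coverage shows which bonds break, whereas locating an inversion requires intensities that respond to it. Under HCD, liraglutide's 3+ ion fragments completely without exposing central sites, while its 4+ exposes them through doubly charged y ions. That result may not transfer to this hormone or instrument.

**How should the laboratory choose?**

It should compare the position-18 epimer with the all-L hormone at every abundant charge, scanning energy for each. From 20 spectra per sample, it matches fragments within 10 ppm, keeps their charges separate, and divides each intensity by the matched total. It then subtracts the reference and applies t-tests. A useful setting changes a fragment near position 18 that does not differ between separate all-L runs.

**What can it conclude about the unknown?**

A significant y(n) gain tentatively suggests residue 36 − n or the one before, pending confirmation with synthetic epimers. A flat profile excludes nothing. The laboratory should proceed at the setting that distinguishes its known epimer, or switch methods if there is none.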